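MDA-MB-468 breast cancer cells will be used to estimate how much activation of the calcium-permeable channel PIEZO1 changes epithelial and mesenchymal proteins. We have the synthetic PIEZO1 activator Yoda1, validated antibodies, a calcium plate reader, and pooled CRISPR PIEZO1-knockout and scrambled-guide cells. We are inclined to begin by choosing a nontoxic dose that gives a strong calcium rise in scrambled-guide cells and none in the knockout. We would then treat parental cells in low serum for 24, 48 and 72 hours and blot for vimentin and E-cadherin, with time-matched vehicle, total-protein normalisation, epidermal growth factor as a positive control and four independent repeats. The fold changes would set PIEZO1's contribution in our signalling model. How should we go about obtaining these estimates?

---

A calcium rise that disappears in the knockout shows that Yoda1 needs PIEZO1 for that response over minutes. The compound then remains with the cells for up to three days. It is hydrophobic, can enter membranes and reach other proteins, and has less albumin to bind it in low serum. Any action on kinases, trafficking or stress responses that neither raises calcium nor kills cells would pass the dose selection unnoticed, yet could alter vimentin or E-cadherin. Results on this differ between laboratories, with Yoda1's slow effects often disappearing after PIEZO1 loss but sometimes partly persisting. Comparing treated parental cells with vehicle would add that action to the channel's effect, and the model would assign both to PIEZO1. Four repeats would only make the combined figure more precise.

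Low serum and increasing confluence can also move these markers, but time-matched vehicle accounts for that background drift. Differences in cell yield or housekeeping proteins are handled by total-protein normalisation, while epidermal growth factor shows whether the cells can respond. Neither issue calls for a change.

A pooled knockout may retain cells with working channels. An absent calcium response suggests that these are few, so the pool is suitable for measuring what Yoda1 does without PIEZO1. That measurement has to be made on the proteins themselves. If, for illustration, vimentin rose threefold in scrambled-guide cells and twofold in the knockout, the channel-dependent component would be 1.5-fold on a multiplicative scale, half the uncorrected figure.

The proposed sequence therefore carries a real risk of misattributing drug effects to PIEZO1. Their size cannot be predicted, but the parental blots certainly could not reveal them. Choose the dose as intended, then run the full time course with Yoda1 and vehicle in scrambled-guide and knockout cells side by side, retaining the positive control and four repeats. For each protein and time, divide the Yoda1-to-vehicle fold change in scrambled-guide cells by that in the knockout, and enter this ratio, with its confidence interval, in the model. A change that persists equally in the knockout should not be credited to PIEZO1.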